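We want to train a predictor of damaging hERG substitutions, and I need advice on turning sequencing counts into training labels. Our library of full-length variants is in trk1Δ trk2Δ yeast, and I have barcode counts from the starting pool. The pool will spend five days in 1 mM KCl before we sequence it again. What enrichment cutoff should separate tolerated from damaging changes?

The usual approach selects at 1 mM and thresholds the enrichment, but even normal hERG is unlikely to support growth there, so your labels would be noise. This channel helps uptake only modestly and needs about 5–10 mM KCl. First titrate wild type and empty vector from 0 to 100 mM in your selection medium. Run the pool just below the concentration where the vector starts growing, probably near 7.5 mM. Rescue varies between labs and variant discrimination is unproven, so confirm that wild type separates from a known inactive allele before setting any cutoff.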